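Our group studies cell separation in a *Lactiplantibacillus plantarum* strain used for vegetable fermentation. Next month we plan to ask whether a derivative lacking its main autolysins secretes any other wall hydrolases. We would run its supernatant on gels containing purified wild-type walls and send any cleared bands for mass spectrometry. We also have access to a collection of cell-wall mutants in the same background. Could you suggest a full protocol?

The most useful change is to try several substrates. In *Enterococcus faecalis* JH2-2, the hydrolase AtlE leaves no band on parental walls, yet clears autoclaved cells of a poorly cross-linked mutant. That success is limited to enterococcal AtlE, so for your organism this is a sensible first attempt.

1. Choose a mutant with reduced cross-linking from your collection, confirming this by muropeptide analysis if necessary. Your own background is preferable, since a hydrolase can work poorly on another strain's walls.
2. Grow that mutant and the wild type to an OD600 of about 0.3. In suspension, the enterococcal enzymes AtlE and AtlA prefer unstripped walls from growing cells to those from stationary cultures.
3. Autoclave both sets of cells. Strip half of each with trichloroacetic acid or 1 M HCl, and wash everything. Removing wall polymers helps some enzymes but wipes out digestion by AtlE, so always retain unstripped material. These are suspension effects that may not carry over to gels.
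4. Pour four gels, each holding the same amount of one preparation.
5. Apply 20 µL of the same overnight supernatant to each, along with a known hydrolase and uninoculated broth.
6. After electrophoresis, renature at 37°C for 72 hours in 25 mM Tris-HCl, pH 7.5, plus 0.1% Triton. Use 36 hours if you later compare band strengths between samples.
7. Repeat with fresh preparations. Consistently clearer bands on the mutant show a benefit beyond preparation, without proving that cross-linking is responsible. Equal bands mean that autoclaved wild-type cells will do.
8. Use mass spectrometry to nominate genes, then confirm each by deletion and complementation.

Empty lanes cannot show that no enzyme remains. Pursue any reproducible band, and if all four gels stay blank, test the supernatant on your strain's normal, unstripped walls in suspension.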